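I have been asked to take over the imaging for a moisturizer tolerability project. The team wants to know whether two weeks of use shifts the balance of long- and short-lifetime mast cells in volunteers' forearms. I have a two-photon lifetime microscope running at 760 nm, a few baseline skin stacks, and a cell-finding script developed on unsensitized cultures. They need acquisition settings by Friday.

The natural first move is to keep the script and adjust exposure until the clearest cells fit well. But those will mostly be short-lifetime cells, which in living dermis are roughly 2.5 to 2.7 times brighter than the others. The cultures point the opposite way. I could miss many long-lifetime cells, and a cell whose lifetime shortened after treatment might look like a new arrival.

So I need a pilot that includes the faint, round, granular cells in collagen gaps, with both groups at matched depths. Keeping one safe power, I will multiply the pilot time by the photons my fit requires and divide by the long group's binned count. That will probably be almost triple what the bright cells need. The script's threshold must admit the faint group too.

I cannot assume the ratio holds after moisturizer, so I will check treated skin as well, then repeat some fields with more exposure and a lower threshold. If the long-lifetime share climbs, my settings were losing cells. I will report any treatment effect as a lifetime shift, since it would not prove activation.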